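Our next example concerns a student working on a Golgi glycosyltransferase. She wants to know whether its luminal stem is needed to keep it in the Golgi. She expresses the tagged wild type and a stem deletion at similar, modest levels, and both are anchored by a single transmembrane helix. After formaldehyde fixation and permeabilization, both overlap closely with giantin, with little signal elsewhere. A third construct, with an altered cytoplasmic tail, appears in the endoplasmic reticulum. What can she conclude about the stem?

Recall when a picture like this can fool us. If a protein cycles between cytosol and membrane, processing can wash away the soluble majority and leave a small bound pool looking impressive. It can also dislodge protein that really was bound. The evidence varies from lab to lab, so for such proteins you compare live and processed cells, and you measure the organelle's share of the fluorescence live.

Now look at how her enzyme is attached. It spans the bilayer, and so does the deletion. There is no cytosolic pool to wash away. If the deletion were poorly retained, we would expect it in other membranes, such as the cell surface or endosomes, where ordinary staining can show it.

So she goes ahead with her fixed cells. She outlines the Golgi using giantin, subtracts background, and compares the constructs in similarly expressing cells across independent transfections. If the numbers agree with her pictures, she can conclude that the stem is dispensable for Golgi localization under these conditions.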